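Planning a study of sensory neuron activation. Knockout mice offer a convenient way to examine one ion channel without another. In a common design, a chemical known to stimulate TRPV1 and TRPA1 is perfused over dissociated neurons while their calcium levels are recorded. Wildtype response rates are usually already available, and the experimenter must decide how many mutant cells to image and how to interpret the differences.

Measure your own agonist's response rate and amplitude in each knockout before fixing the sample size. Predictions from wildtype cells assume that the remaining channel is unchanged. For the nitric oxide donor SNAP, they can be some twentyfold too high, because TRPV1 deletion can reduce slow TRPA1 responses to background. Concentrated mustard oil still works and therefore gives false reassurance.

When a component disappears, examine it in wildtype neurons, applying 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1 three minutes in advance. A response that withstands effective TRPV1 blockade but is lost on deletion points to an impaired partner. Try restoring it through PKA and PLC activation, using 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Include untreated cells, and confirm that sensitized double knockouts remain at background while responding to ATP.

The SNAP effect is not well replicated, and experience varies between laboratories, so let your pilot decide. Agonist weakness is no guide. Hemin and lidocaine both activate many neurons lacking TRPV1, although lidocaine responses are smaller, a deficit that counting would understate.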